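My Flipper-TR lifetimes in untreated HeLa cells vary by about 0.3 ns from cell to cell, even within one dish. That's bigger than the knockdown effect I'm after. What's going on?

Most likely you're seeing real differences between cells, with some measurement scatter on top. That spread isn't unusual, because Flipper-TR reports lipid packing, which varies with composition, crowding and spreading as well as tension.

To separate the two, image ten cells twice, refocusing in between. If each keeps its value, the spread is biological or depends on which membrane you selected. If values jump around, suspect photon counts or focus.

- Cell state is the likeliest contributor. Seed evenly, skip mitotic cells and compare cells with similar numbers of neighbours.
- Membrane selection comes next. Use one focal height, mask out the shorter-lived internal signal, and keep junctions separate from free edges. On glass, adhered membrane reads roughly 0.25 ns lower than free membrane, so avoid mixing the footprint with its outer rim or the upper surface.
- Fits get noisy if lifetime is estimated from few photons. Pool at least 10,000 per cell, preferably nearer 100,000, and use the same biexponential model throughout.
- Drift shows up when you plot lifetime against acquisition time. Keep temperature and time since staining constant.

You can still detect a shift smaller than the spread. With a standard deviation of 0.15 ns, resolving 0.1 ns takes roughly 35 cells per group, or about 140 if it is 0.3 ns. Repeat on at least three days and compare the paired daily means. If dish effects dominate, mix control and knockdown cells in one dish, marking one population with a far-red label.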